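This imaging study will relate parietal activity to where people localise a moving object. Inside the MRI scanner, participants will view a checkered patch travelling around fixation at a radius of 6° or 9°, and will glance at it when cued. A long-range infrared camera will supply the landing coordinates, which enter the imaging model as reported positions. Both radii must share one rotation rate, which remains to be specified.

We will cap rotation at 0.35 rev/s, the rate expected to preserve a saccade gain of 0.85 on the larger orbit. Gain is amplitude over radius. Working near the 2 rev/s limit of attention would shorten outer-orbit saccades to roughly 60 percent of the radius, feeding a probable motor error into the position regressor.

The cap follows from gain ≈ 0.39 + 0.56 exp(−0.010v), where v = 2πRf for radius R and rate f. A gain of 0.85 permits about 20°/s. Dividing by circumference gives 0.53 rev/s at 6° and 0.35 rev/s at 9°, and the lower value governs.

Because these constants have limited support, a preliminary session in the scanner will include stationary patches and speeds of 10, 20 and 35°/s at both radii. The patch will vanish at saccade onset, and short saccades will be retained. We will refit gain with participant random effects, test for an additional radius effect, and revise the cap before imaging. Direction and amplitude will be modelled separately, and inward error will not be labelled perceptual.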